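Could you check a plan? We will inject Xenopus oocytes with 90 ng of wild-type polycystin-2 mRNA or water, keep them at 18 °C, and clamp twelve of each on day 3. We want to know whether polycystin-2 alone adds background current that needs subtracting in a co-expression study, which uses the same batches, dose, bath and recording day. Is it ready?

A single early reading always makes me pause, since it can make a slow starter look incapable. Polycystin-2 is such a case: 90 ng gives nothing detectable at days 3–5 but measurable current at day 7. People who stop early may turn to the mutant F604P, which can respond to polycystin-1 in the opposite direction from wild type.

That error, however, requires a claim about what the channel can eventually do. You are asking what it contributes on day 3, when all your measurements are made. Current that emerges four days afterwards cannot enter those traces.

Run it as written. If the groups match, use your ordinary water-control subtraction, and report that polycystin-2 alone added no detectable current on day 3.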